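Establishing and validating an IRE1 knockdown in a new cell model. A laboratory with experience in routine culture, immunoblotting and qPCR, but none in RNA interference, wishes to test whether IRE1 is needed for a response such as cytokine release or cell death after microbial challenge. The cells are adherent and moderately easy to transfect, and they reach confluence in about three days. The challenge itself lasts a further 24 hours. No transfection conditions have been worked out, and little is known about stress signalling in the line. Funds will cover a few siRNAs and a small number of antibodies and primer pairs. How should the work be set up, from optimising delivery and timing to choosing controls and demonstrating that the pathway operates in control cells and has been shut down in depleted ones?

Begin by showing that the pathway works in the untransfected line, then deplete IRE1 with two independent siRNAs and challenge about 48 hours later. Buy three siRNAs against ERN1, a non-targeting control, a lipid reagent such as RNAiMAX, and antibodies against total IRE1α, phospho-IRE1 (Ser724) and a loading control. Primers should cover ERN1, spliced and total XBP1, DNAJB9 and a stable reference gene. Phospho-IRE1 antibodies are often unreliable, so confirm that the band disappears on knockdown.

For the pilot, measure XBP1 splicing after four hours of 300 nM thapsigargin to confirm that IRE1 functions. Then measure splicing and phospho/total IRE1 at 1, 2, 4, 8 and 24 hours of challenge against time-matched mocks, lysing with phosphatase inhibitors. During infection, phosphorylated IRE1 can signal to JNK while splicing and DNAJB9 stay flat, possibly through loss of the splicing ligase RTCB. This may not hold in every model, so check both readouts in yours. If only phosphorylation rises, proceed and test whether knockdown reduces phospho/total JNK.

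Optimise reverse transfection in 24-well plates without antibiotics, comparing 5, 10 and 25 nM siRNA with 0.5, 1 and 1.5 µL of lipid. Seed at about 25 to 30% confluence so that cells are not overgrown at the endpoint. Measure mRNA at 48 hours and protein at 48 and 72 hours to span the challenge. Keep the best two siRNAs under the gentlest conditions giving roughly 80% depletion and 90% viability. If protein lingers, seed more sparsely and challenge at 72 hours. If delivery remains poor, try another lipid or lentiviral shRNA.

In the main experiment, compare lipid alone, non-targeting siRNA and each ERN1 siRNA, all unchallenged, challenged or treated with thapsigargin. Shutdown is convincing when controls induce splicing and DNAJB9 with thapsigargin but depleted cells largely fail to, since residual IRE1 can signal despite a faint band. Run three independent experiments, confirming knockdown in each.

Measure cytokines by ELISA or death by LDH release. Count spare wells before challenge to match the microbial dose per cell, and check microbial load, because altered uptake can mimic altered signalling. Both siRNAs should give the same phenotype. The RNase inhibitor 4µ8C offers inexpensive corroboration, but it spares kinase signalling, so a lack of effect does not exclude IRE1. Rescue with siRNA-resistant IRE1 is the strongest test of specificity.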